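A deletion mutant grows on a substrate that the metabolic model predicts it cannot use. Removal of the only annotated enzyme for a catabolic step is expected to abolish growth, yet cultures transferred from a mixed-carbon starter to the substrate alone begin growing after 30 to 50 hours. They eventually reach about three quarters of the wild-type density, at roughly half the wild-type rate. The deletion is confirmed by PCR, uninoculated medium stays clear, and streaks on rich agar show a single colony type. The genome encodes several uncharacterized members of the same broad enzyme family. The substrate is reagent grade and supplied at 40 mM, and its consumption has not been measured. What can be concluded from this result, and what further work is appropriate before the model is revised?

The result shows that the cultures can grow without the annotated enzyme, but not yet that the original mutant can. The likeliest explanation for the long lag is selection of mutants that activate a substitute, plausibly one of the uncharacterized family members. Slow induction of an existing route comes next. Carryover or impurities are unlikely to support three quarters of the wild-type yield, provided that carbon limits growth.

The most informative test is to isolate clones from several grown cultures, passage them without the substrate, and return them to it alongside the original mutant. A lasting loss of the lag indicates mutation and calls for genome sequencing. A returning lag indicates regulation, for which RNA sequencing is more useful. Use washed inocula, include a no-carbon control, and confirm by HPLC that the substrate disappears, checking yield at 5, 10, 20 and 40 mM.

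If the starter contains the substrate, such mutants may already multiply there and seed every culture. To check, grow starters from about eight separate colonies, with and without the substrate, and follow each transfer individually for at least five days. Erratic or absent growth after substrate-free starters suggests mutants, although lost induction is also possible.

Then delete the leading candidate gene in a clone that grows, complement it, and assay the purified enzyme. If no candidate emerges, a transposon screen or isotope tracing can reveal a different pathway.

Revise the model once the gene and reaction are identified. If the activity requires a mutation, the prediction stands for the parent, and the addition belongs only in a model of the evolved strain.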